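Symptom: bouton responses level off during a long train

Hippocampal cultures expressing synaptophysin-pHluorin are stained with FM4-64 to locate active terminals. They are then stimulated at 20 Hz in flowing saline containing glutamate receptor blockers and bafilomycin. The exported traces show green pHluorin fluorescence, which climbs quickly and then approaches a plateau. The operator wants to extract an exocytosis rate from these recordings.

Most people would first normalize the trace and fit its approach to the plateau, and that is appropriate here.

Extra care is needed when the rate comes from FM4-64 loss. That dye must escape before the membrane is retrieved, which flow alone does not guarantee. Such experiments call for a β-cyclodextrin scavenger, Advasep-7 or Captisol, throughout the train. Since results vary among labs, they also call for your own check that the faster-dissociating FM2-10 destains no faster.

Here, however, FM4-64 only marks the terminals. The measured signal comes from pHluorin, which brightens when fusion lets protons out of the vesicle. No dye has to leave a membrane, so a scavenger would correct nothing. Bafilomycin prevents reacidification, making each vesicle count once and producing a plateau as unused vesicles run out.

Proceed with the standard analysis:

1. Subtract local background, and confirm that the resting signal is stable and that FM4-64 does not bleed into the green channel.
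2. Average the frames before stimulation to obtain F0, and average the final plateau to obtain Fmax. If the trace is still climbing at the end, use a longer train next time.
3. Confirm that fluorescence stays elevated after stimulation. A decline suggests bleaching or incomplete block of reacidification.
4. Calculate the fraction of the recycling pool still unused, U = (Fmax − F)/(Fmax − F0).
5. In successive windows, divide the fall in U per second by its value at the start of the window. Stop when U approaches the noise.
6. If this rate is steady, fit U = exp(−kt). Otherwise, report each window separately.

Give the result with the temperature and stimulus frequency. It describes first fusions from the recycling pool, and over a long 20 Hz train it chiefly reflects the mobilization of reserve vesicles.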